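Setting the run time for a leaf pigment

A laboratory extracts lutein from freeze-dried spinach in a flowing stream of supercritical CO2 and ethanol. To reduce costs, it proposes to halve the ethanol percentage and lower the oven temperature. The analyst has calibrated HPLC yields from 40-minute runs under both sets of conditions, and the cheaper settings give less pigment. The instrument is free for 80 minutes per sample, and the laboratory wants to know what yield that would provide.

Measure a separate extraction curve for each condition, and predict the longer run from the cheaper condition's own curve. Assuming one extractable total can greatly overpredict recovery, because a weaker fluid may lower the plateau as well as the rate. Retention by the plant matrix is a plausible but unproven explanation.

Collect timed fractions for at least 80 minutes. Plot cumulative lutein per gram, without normalizing to the endpoint, against F = flow × time / leaf mass. Fit Y = A × (1 − exp(−kF)), allowing each condition its own plateau A and rate constant k.

Relative yield equals the 40-minute yield ratio multiplied by the cheaper condition's gain between 40 and 80 minutes. Once a curve has flattened, expect a gain of only about 1.1, so half the usual yield becomes roughly 55%. A curve that is still rising may nearly catch up. The evidence is mixed, and one plant can show both patterns, so let the late fractions decide.

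Check a low plateau by re-extracting the residue under the original conditions. If more lutein emerges, favor stronger conditions and stop when their curve flattens.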